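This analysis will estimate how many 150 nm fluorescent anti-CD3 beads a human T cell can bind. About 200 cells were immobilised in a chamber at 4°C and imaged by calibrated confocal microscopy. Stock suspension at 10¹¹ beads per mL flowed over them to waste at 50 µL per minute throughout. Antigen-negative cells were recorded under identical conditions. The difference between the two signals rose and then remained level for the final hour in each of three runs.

A plateau can understate capacity when cells sit in one fixed portion of beads, possibly because the minority that bind well are consumed while the rest stay free. Such experiments call for repeated incubations with fresh beads. Here, unused stock passed continuously over the cells, supplying about 25 million new beads per cell each minute. The supply of good binders was constantly renewed, and loading stopped anyway. The standard plateau analysis therefore applies, with no additional labelling rounds.

We will convert fluorescence to beads per cell and subtract the antigen-negative value at each time point. For each run, we will fit b(t) = A(1 − exp(−kt)) to the mean corrected loading by nonlinear least squares, where A is the plateau and k is the observed rate constant. We will inspect residuals and confirm that A agrees with the final hour's readings.

Capacity will be reported as the mean of the three A values, with their standard deviation, alongside the bead product, concentration and temperature.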